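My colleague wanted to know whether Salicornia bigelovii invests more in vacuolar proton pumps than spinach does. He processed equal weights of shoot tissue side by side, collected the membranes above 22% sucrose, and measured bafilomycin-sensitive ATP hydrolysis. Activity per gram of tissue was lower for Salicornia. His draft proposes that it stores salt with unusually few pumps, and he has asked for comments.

Locate each species' tonoplast on a continuous 20–45% (w/w) sucrose gradient before comparing pumps. Salicornia bigelovii tonoplast bands around 26–31% (1.11–1.13 g/mL), so most probably sank through the cushion, which could explain the apparent shortage. Spin microsomes at 100,000 × g for about 14 hours at 4°C, then measure sucrose and V-ATPase in twelve fractions. The quoted range is only an estimate, so choose steps bracketing each measured peak and collect between them. Compare activities after accounting for the share of total marker recovered.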